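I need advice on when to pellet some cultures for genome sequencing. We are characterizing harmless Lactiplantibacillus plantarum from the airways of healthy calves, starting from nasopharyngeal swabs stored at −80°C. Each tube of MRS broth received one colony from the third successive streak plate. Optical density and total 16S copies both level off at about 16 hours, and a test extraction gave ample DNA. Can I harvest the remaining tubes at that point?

Yes, harvest as the growth curve levels off.

Total growth can mislead when a whole swab goes into broth, because abundant species set the plateau while a minority may still be increasing. Histophilus somni in cattle swab cultures, for example, can peak hours after total 16S flattens, so that work needs species-specific curves from known positives. Your tubes each began with a repeatedly purified colony. Their optical density and 16S signal already describe the organism you want, and a separate species time course would add nothing.

1. Grow the remaining tubes under the same conditions, with an uninoculated broth control.
2. Pellet at about 16 hours, as the cultures enter stationary phase, and save a glycerol stock of each.
3. Wash the pellets and use the extraction that worked in your test, making sure that it lyses Gram-positive cells well.
4. Measure DNA by fluorometry, and check its purity and fragment length against your sequencing provider's requirements.

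Then sequence the samples and run your usual identity and contamination checks on the assemblies.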